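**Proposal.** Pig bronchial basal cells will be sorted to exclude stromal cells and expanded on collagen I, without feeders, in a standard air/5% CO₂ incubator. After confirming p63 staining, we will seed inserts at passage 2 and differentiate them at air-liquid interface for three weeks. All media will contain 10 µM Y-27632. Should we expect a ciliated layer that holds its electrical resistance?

**Review.** Fibroblast overgrowth, the familiar hazard of primary cultures, is dealt with by the sort.

I also considered whether an identity marker is being asked to promise too much. Such a marker misleads when cells keep it while losing a capacity needed later. That happens to pig airway cells after about 30 passages in ambient oxygen: p63 persists, yet the layers almost always come apart during differentiation. Long expansions therefore belong at 2% O₂.

These inserts will be seeded at passage 2 with Y-27632 present, where the oxygen used for expansion makes little difference. I would expect a sustained barrier with cilia, allowing for ordinary variation between donors. Use the standard incubator for both phases and proceed as written.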